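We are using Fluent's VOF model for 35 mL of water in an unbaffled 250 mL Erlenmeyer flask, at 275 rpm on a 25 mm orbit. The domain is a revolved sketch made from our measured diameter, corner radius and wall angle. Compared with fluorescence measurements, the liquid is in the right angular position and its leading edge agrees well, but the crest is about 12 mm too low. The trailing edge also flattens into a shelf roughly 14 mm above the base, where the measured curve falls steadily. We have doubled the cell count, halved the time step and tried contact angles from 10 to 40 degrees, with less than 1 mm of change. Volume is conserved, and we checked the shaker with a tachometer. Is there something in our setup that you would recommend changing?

I would change the wall profile first, especially where the rounded corner joins the cone. A low crest and a shelf in the tail that survive mesh, time step and contact angle changes suggest geometry, and 14 mm is plausibly that junction. In order, I would check these:

1. Look for a kink there. A quarter circle ends vertically and meets the inward sloping cone at an angle, whereas real glass curves smoothly past its widest point. The wall moves by under a millimetre, but this can cause an error as large as yours, probably by disturbing the liquid flowing across it. For corner radius r and wall angle α from vertical, continue the arc through 90° + α so it meets the cone tangentially at height r(1 + sin α), then rerun. The shelf should go and the crest should come within a few millimetres.

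2. Check that the sketch represents the inside of the glass. Trace a side photograph, allowing for wall thickness, then add weighed portions of water and compare their levels with the CAD model. If they disagree, use a spline through a silicone cast or CT scan of the interior. Matching levels won't rule out a kink.

3. Check how height is extracted. Fluorescence can register a thin film that the mesh misses, making the tail harder to compare, though this is unlikely to explain 12 mm at the crest. Compare contours at liquid fraction 0.5 on the wall and slightly inside it, and confirm that both datasets use vertical height from the inner base.

If the shelf goes but the crest stays low, check the forcing. A 25 mm orbit diameter means a 12.5 mm radius, giving 10.4 m/s² at 28.8 rad/s.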